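**Study guide: missing the modest response**

Plaque tests are used to ask whether a bacterium's CRISPR system defends it against phage. A partly disabled system can fail completely, probably overwhelmed by repeated infection, although a plasmid uptake test still detects its activity.

Calcofluor plates detect restored yeast wall chitin through inhibited growth. A moderate dose on rich medium can miss slight restoration that buffered synthetic medium reveals. Both standard tests make a difference of degree look absolute.

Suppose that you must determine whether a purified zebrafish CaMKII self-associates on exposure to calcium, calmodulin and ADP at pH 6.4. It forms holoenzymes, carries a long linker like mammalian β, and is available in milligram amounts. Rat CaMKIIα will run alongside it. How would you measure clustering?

An unfamiliar target is being judged beside a strong performer, whose usual conditions may leave it under the detection limit.

| Part | CRISPR | Yeast | Kinase |
|---|---|---|---|
| Strong case | Intact defence | Full restoration | Rat α |
| Usual test | Plaques | Rich medium | 16,000 × g |
| Possibly missed | Residual defence | Slight restoration | Fish clusters |

A false negative is plausible, though unproven for the fish protein. Mammalian β clusters largely escape 16,000 × g, probably being smaller or less dense, but appear at 100,000 × g. Thus the adjustment here is force, whereas the parallels change assay or medium.

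Pre-clear at 100,000 × g for 45 minutes at 4 °C. Sediment induced and non-induced reactions at each force for 30 minutes, also at 4 °C. If the gentler spin misses fish clusters, the harder one should reveal an increase over its own control.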